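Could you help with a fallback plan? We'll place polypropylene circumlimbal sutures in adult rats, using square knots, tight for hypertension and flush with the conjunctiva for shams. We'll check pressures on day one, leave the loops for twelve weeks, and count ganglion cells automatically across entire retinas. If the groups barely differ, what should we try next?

Patchy loss escaping your sampling would be most people's guess, but whole-retina counts exclude that.

I'd look at the control, which is itself a lasting intervention. When a baseline contains damage of its own, real damage gets subtracted away. Buffer blanks can hide a protein's ability to burst red cells this way, because cells also burst in buffer alone.

Your flush loops might similarly make a working model look ineffective. Flat nylon loops can cause hypertension within three to five weeks despite normal initial pressures, seemingly by tightening. Your thread and knot are untested, so this needs checking.

Try very loose shams, with visible space beneath the exposed thread, alongside flush loops and unoperated rats. Read awake pressures weekly for at least five weeks, which should expose any drift. Then use the fit that stays normal, monitoring throughout against a preset rule such as 80% of readings under 20 mmHg.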